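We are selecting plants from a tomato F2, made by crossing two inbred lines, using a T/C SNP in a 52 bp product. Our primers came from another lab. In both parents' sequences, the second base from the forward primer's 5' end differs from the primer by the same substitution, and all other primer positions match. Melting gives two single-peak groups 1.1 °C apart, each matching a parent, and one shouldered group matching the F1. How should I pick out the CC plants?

You can pick them straight from the curves. A mismatch beneath a primer, including one near its 5' end, threatens a call when it is present on only one of a plant's two chromosomes. That copy can fall behind during PCR, so the heterozygote looks more like the homozygote for the other allele. Several heterozygote shapes would be the cue to sequence the binding sites and replace an affected assay.

Here, both parents carry the same substitution. Every chromosome in the F2 therefore offers the primer the same site, and any loss of efficiency falls equally on T and C. Their ratio should stay balanced, and your three groups are just what this cross should give.

Normalise the curves as you normally would, with both parents, the F1 and a water blank on each plate. Assign each plant to the control it follows, and repeat any weak wells. Keep those that group with the CC parent, which should be about a quarter of the plants. The borrowed primers can stay as they are.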